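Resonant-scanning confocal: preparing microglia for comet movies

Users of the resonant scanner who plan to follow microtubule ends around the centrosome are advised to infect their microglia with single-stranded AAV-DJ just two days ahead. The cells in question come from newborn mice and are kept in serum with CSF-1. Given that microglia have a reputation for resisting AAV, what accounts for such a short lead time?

These cultures show trackable comets within two days, but the cause is unsettled. The capsid may be responsible, or serum-grown neonatal cells may accept many capsids. Either way, the steps are the same.

1. Apply AAV-DJ carrying CBh-driven plus-tip eGFP at an MOI of 5 × 10^4, since distinct comets need little reporter.
2. Include untreated, virus-only and LPS wells the first time, because outcomes vary among labs. Expect trackable, healthy, unactivated virus-only cells, and otherwise try another dose or lot.
3. Reserve the scanner for 48 hours after infection, as a week's wait is unnecessary.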